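A bacterium that expresses more of a gene, with no brightening of the fluorescent marker beside it, is easily mistaken for a promoter mutant. It may instead carry extra copies of the gene alone. The marker reports only those duplications that happen to include it, and selection doesn't require that.

Similarly, a cochlear-implant user whose EEG shows no change response when steady pulses become modulated may seem not to encode the modulation. Yet a steady-state response can show the brain following it. Why the first response fails is unknown. The cases share a logic: one consequence can be absent while the event itself occurs.

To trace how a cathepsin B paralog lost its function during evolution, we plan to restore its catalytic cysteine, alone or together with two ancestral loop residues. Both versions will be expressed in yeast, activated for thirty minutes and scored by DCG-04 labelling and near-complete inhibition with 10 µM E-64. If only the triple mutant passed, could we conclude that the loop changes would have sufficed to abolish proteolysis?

The scoring substitutes a companion property for the function of interest, and so undercounts functional variants. Ligand binding stands where the marker and the change response stood. The loop residues might improve binding or survival in an enzyme that the cysteine alone has already revived. We would then overstate how many changes are needed to regain function.

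The conclusion would therefore not follow. With only its cysteine restored, a paralog can cleave peptides and proteins, escape labelling, and keep roughly a third of its activity even in 100 µM E-64. Other paralogs may be fully sensitive. Rapid self-degradation is a further risk, which makes speed matter here as it doesn't in the parallels.

Prepare both mutants and the inactive parent identically. Find each mutant's activation peak with immobilised pepsin at pH 4, allowing that it may come within five minutes. Stop with 10 µM pepstatin A, remove the beads and measure Z-Phe-Arg-AMC cleavage immediately. Confirm by digesting a protein with pepstatin present. If the single mutant reproducibly cleaves while a mock and the processed, surviving parent do not, score the cysteine alone as sufficient for rescue.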